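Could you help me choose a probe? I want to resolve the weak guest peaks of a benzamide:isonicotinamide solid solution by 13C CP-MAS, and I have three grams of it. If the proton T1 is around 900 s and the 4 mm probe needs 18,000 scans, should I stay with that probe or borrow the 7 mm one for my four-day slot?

Even the larger rotor would probably need weeks, so tackle T1 first. Dry milling with CuCl2 can shorten it about a thousandfold in benzamide:nicotinamide, although evidence is thin, and your solid could respond less or change form.

Ball-mill spare powder with 1.6 mol% anhydrous CuCl2, without solvent, for 30 minutes at 30 Hz. Mill a copper-free portion too, since that may suffice. Check T1, including long delays, plus linewidths and diffraction against untreated powder. If either becomes fast with structure and resolution intact, keep the 4 mm probe and recycle at 1.3 times T1, preferably without copper.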